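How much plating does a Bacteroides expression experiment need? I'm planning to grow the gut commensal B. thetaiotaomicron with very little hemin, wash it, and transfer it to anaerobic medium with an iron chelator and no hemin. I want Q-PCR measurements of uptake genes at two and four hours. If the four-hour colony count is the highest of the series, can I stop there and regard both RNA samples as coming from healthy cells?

Keep plating, because your highest count could be a peak that conceals stalled or dying cells. Certain Haemophilus influenzae strains, when seeded in low heme and starved of iron and heme, already have RNA yields too erratic for Q-PCR at that point, although the decline afterward can be small. Bacteroides may or may not behave that way, so check directly.

Take counts every 30 minutes through five hours, which clears your last harvest by more than the minimum 40 minutes. If they slip at all, assess both RNA time points before believing or binning them. Across three independent cultures, compare yield, spike-in recovery and a known iron-responsive transcript normalized to a stable reference, against replete controls. Variable recovery means you should improve extraction or harvest more cells first.

In sensitive H. influenzae, raising seed heme from 0.1 to 2 μg/ml solves the problem, but your organism's requirement may differ. If RNA scatters despite good recovery, try more preculture hemin or shorter deprivation. If it is consistent and clearly regulated, keep your protocol, even with a late dip.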